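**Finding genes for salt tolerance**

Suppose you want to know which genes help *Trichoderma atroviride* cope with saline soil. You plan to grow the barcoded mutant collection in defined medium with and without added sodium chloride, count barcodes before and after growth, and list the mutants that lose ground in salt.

1. Don't default to flasks. On ordinary sugars, before-and-after scores from liquid mycelium barely replicate (R near 0.1), while those from agar-grown conidia approach 0.6.
2. Confirm sporulation on salted agar, because you will sequence new conidia.
3. Run salted and unsalted triplicates in both formats, sharing one spore stock and starting-sample procedure so that the inputs match.
4. Assess replicate correlation, scatter and loss of known sensitive mutants on salted-versus-unsalted scores. The plate advantage, whose cause remains uncertain, may not carry over.
5. If it clearly persists, screen on agar and harvest spores.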